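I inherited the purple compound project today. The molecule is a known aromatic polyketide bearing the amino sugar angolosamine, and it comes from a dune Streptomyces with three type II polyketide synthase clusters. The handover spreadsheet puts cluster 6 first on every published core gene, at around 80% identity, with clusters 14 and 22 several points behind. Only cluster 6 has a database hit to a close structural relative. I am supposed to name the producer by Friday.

Those scores mostly tell me about ancestry, so the producer could trail on all of them. I need to locate the sugar genes, using genome-wide tblastn with characterized angolosamine enzymes. Suppose they sit in 14 alone, beside a glycosyltransferase and a complete minimal synthase. Then I will propose that 14 makes everything. I would be tempted to keep 6 for the backbone, but no missing function would justify that. Evidence for this clue is slim and other labs' results vary, so my answer stays provisional until I check by knockout and complementation.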